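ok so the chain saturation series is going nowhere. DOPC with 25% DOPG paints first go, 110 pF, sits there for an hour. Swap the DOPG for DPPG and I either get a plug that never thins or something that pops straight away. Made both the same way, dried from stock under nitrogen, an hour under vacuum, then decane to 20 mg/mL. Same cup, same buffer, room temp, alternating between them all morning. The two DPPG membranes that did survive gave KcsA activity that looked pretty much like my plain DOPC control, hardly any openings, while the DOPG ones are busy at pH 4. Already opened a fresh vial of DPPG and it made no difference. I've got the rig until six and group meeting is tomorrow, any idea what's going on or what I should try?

Most likely the DPPG isn't staying dissolved in the decane. It melts at about 41 °C, versus about −18 °C for DOPG, and at room temperature it tends to form aggregates that would give you both plugs and pops. The survivors were probably nearly pure DOPC, which fits the quiet KcsA, since it needs anionic lipid. DPPG could also be segregating into gel domains, especially at pH 4. Either way, a fresh vial wouldn't help.

Here's what I'd do before six:

- Hold both decane solutions up to the light, then spin them briefly. Haze or a pellet only in the DPPG mix largely settles it, but don't count on warming to keep it dissolved. Check the stock too, as DPPG often needs some methanol, a trace of water and warmth to dissolve in chloroform.

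- Deliver the lipid from water and add decane last, so it needn't dissolve first. This suits DPPS but needs validating for DPPG. Suspend the dried mix in pure water at 30 mM total (17.7 mg DOPC and 5.6 mg DPPG per mL). Dry 5 µL over the aperture, cup horizontal, for an hour under vacuum. Mount and fill the cup, press on its top to push buffer through the plug, then fill the other chamber. Reseal with a brush dipped in plain decane, confirm thinning and exchange the cis buffer.

- Add KcsA as usual. If it won't insert, mix 1 µL of proteoliposomes into the droplet, though it may not survive drying. Prepare DOPG and DOPC controls the same way, starting now if you have spare cups.

- As a backup, dry a 25% POPG mix alongside. It should paint much like DOPG and gives you one saturated chain. Failing that, collect DOPG and DOPC repeats.

A good seal doesn't prove DPPG got in. Comparing nonactin conductance in low KCl against DOPC and DOPG would show whether the negative charge reached the membrane. If it didn't, try folded bilayers, or a chamber at 45 °C or above with controls at the same temperature. DPhPG is saturated and easier to paint, but its branched chains lose the packing you're studying.

Tomorrow, show the DOPG versus DOPC result and describe the two DPPG membranes as having uncertain composition. They don't yet tell you anything about saturation.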